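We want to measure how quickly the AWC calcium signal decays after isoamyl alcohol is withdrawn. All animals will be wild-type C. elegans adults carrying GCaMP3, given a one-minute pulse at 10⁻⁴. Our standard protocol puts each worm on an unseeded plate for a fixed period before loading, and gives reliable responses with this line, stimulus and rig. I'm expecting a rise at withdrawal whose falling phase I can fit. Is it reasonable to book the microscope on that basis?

Book the microscope and run the protocol as written. You are right to expect a rise when the odor is withdrawn.

That expectation can fail when adults go directly from their bacteria to the objective. Such worms can lack the AWC removal peak altogether, although this varies from lab to lab, and someone starting a new setup should check it by imaging fed and starved animals together. Your worms all spend a fixed period on an unseeded plate, and that period already works with your line, stimulus and rig. You therefore have what that comparison would be used to find.

Keep loading times as regular as usual, since minutes in the device also count as time off food. Record a baseline before the pulse, note when the odor actually clears the nose, and continue long enough to capture the falling phase. Subtract background, check for bleaching, and fit each animal separately so that you can report the spread in decay times. Collect the full data set with your existing interval.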